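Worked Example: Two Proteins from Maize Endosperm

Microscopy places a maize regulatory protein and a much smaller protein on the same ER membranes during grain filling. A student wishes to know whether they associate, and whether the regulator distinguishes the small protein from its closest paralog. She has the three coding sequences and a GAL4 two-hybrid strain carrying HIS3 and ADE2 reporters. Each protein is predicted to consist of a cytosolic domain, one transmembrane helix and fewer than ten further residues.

Two-hybrid growth arises when a DNA-bound bait recruits a prey carrying an activation domain. Since this happens in the nucleus, students often remove anything that enters a membrane. With tail-anchored proteins, doing so can turn a true interaction into a blank plate, for the anchor region may be part of the interface or may arrange the partners for binding. Fusions that keep their anchors can activate the reporters selectively. Their route is unknown, though they may reach the inner nuclear membrane.

The student should first confirm the topologies, as this reasoning does not apply to proteins with several membrane spans or luminal binding domains. She then makes her principal constructs, which are complete proteins ending at their native stop codons, each fused behind the DNA-binding domain and, separately, behind the activation domain. Only a cleavable signal peptide would be removed. A second reverse primer for each gene yields a matching set that ends immediately before the helix.

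Each pairing is plated in four forms: neither partner shortened, bait shortened, prey shortened and both shortened. She repeats these with bait and prey exchanged, scoring HIS3 and the more demanding ADE2. The paralog tests selectivity, empty vectors reveal autoactivation, and an unrelated tail-anchored ER protein reveals indiscriminate helix association.

Provided the controls are negative and the shortened fusions are expressed, growth of anchored pairs alone shows a requirement for the anchor region. It does not establish helix-to-helix contact, since truncation alters location too. If the doubly shortened pair grows, the cytosolic domains are enough. Growth with the unrelated protein points to stickiness, while no growth anywhere calls for split-ubiquitin or a test in maize.

To locate the binding site, she deletes progressively from the N-terminus with the anchor in place, rerunning the controls because fragments may bind new partners. Finally, she checks positives by co-localization and reciprocal co-immunoprecipitation of N-terminally tagged proteins, anchored and anchorless. These checks matter because the supporting evidence is confined mainly to one transcription factor family expressed from low-copy vectors.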